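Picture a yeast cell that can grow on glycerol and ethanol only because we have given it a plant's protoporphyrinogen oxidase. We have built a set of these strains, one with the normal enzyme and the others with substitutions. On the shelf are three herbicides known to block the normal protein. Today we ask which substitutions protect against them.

Tune acidity and dose for one herbicide at a time, until the normal strain hardly grows although its matched control thrives. Why not share one recipe? Because lowering pH strengthens saflufenacil and weakens carfentrazone. Try the former at 500 micromolar and pH 3, and the latter at 100 micromolar and pH 6 to 7, then verify these provisional settings yourself. Yes, whole cells can need hundreds of times the enzyme's IC50. And remember fomesafen, an excellent enzyme inhibitor that yeast may ignore at either pH. Survival indicates protection only where the normal strain fails.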